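How can a well-validated test miss something plentiful? Influenza typing primers established on bird viruses can fail on virus-rich swabs from European pigs. Another viral gene still amplifies, so the likely trouble is a poor fit to swine lineages, and the answer is a primer pair for each.

Similarly, an antiserum raised against one end of a protein can go blind when a tag is attached there, possibly because binding requires an unblocked tip. An antibody to another region still finds the protein. Both tests were trusted beyond the form they were proven on.

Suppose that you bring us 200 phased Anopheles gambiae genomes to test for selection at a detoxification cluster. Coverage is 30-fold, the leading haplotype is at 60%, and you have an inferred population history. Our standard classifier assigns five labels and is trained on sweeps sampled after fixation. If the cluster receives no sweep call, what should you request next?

This job also takes a test outside the form it knows, where a negative may only mean unfamiliarity. A sweep at 60% is the swine lineage or tagged protein. Such partial hard sweeps can be called linked far more often than soft, probably because one common haplotype among diverse others also typifies a fixed sweep's flank. Perfect centering needn't help, and you could wrongly dismiss the cluster.

As with the primers, ask for each expected form to be covered. We will add partial hard and partial soft classes, each with a linked partner, using about 2,000 simulations per class under your history. Since other groups report mixed outcomes, inspect held-out results for both models, including sweeps at 60%. Look for most partial hard sweeps to be recovered and the original five classes to hold steady.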